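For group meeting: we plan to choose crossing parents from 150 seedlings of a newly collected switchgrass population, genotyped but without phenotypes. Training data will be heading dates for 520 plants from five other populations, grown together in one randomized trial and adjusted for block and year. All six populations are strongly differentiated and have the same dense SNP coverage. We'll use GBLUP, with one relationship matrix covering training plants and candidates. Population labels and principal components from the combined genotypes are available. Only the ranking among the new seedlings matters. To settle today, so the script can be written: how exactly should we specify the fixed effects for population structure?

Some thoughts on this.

The usual move is to add population labels or leading principal components. What would they take out of the heading dates? Whatever a fixed effect absorbs is no longer available for estimating marker effects. So I need to know whether that variation is nuisance or signal.

Could the population differences be environmental? The plants shared one randomized trial, with block and year accounted for. The differences should therefore be mostly genetic. With strong differentiation, some heading date alleles will vary mainly between the training populations. Those same alleles may segregate among the new seedlings.

What happens if I fit labels? The model then learns only from differences within populations. The new population has no estimable mean, which is harmless for ranking. But the information in the training means is gone, and that can change the order of the seedlings too.

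Are principal components better? They come from the same genotypes as the relationship matrix, so they describe structure it already models. If I leave their contribution out of the predictions, I discard inherited variation. If I add it back, I extend unshrunk slopes, set largely by five populations, to a sixth. Neither appeals to me.

What is the risk of omitting both? Markers that merely drifted apart will get some credit for population differences. That could add noise. But GBLUP shrinks this credit and spreads it thinly, and any part shared by all seedlings cancels from their ranking. I would worry more if the aim were to identify causal loci.

I am moderately confident that extra correction would not help here, and it could cost accuracy, although results on this differ between labs. I expect only modest accuracy either way, because linkage patterns differ between populations.

Write the script with an intercept as the only fixed effect on the adjusted heading dates. Include no population labels or principal components. Let the joint relationship matrix carry the structure, and rank the seedlings on their full genomic breeding values.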